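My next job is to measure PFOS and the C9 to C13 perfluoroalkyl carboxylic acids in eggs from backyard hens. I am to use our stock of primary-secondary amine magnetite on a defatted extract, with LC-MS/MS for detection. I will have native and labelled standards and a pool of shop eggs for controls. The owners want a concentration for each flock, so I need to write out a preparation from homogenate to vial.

The choice that matters most is which liquid I keep. With particles loaded from defatted milk extract at pH 6, brief sonication in plain acetone elutes long-chain PFAS without base. Acetonitrile and methanol release them as well. Sonicating in an organic wash, discarding it and collecting ammoniated methanol would therefore waste analyte. Egg is a different matrix, so I will borrow the milk procedure and test it, keeping fluoropolymers away throughout.

1. I will add labelled standards to 2 g of sample and extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. I will centrifuge, freeze the supernatant at −20 °C for an hour, and filter out the fat.
3. I will dilute 1 mL twentyfold with water and adjust to pH 6.
4. I will vortex with 20 mg of particles for 10 minutes and separate them magnetically. In milk, extra particles or contact beyond 15 minutes can lower recovery.
5. I will sonicate in 2 mL of acetone for 30 seconds and keep the liquid.
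6. After removing the particles, I will filter through 0.22 µm nylon, evaporate, and redissolve in 200 µL of methanol.

Complete release isn't established even for milk, and early addition of labelled standards can conceal poor elution. Before touching the flock samples, I will therefore run spiked egg and a blank, keep every fraction, and add the labels only after collection. I will compare the loading supernatant, any wash, the acetone and a later basic eluate with the spike, allowing for the share of extract loaded.

If much is missing or unbound, I will trace that first. If a wash or the basic eluate holds much, I will analyse it too. Otherwise, I will analyse the acetone alone, with blanks and spiked egg in every batch.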